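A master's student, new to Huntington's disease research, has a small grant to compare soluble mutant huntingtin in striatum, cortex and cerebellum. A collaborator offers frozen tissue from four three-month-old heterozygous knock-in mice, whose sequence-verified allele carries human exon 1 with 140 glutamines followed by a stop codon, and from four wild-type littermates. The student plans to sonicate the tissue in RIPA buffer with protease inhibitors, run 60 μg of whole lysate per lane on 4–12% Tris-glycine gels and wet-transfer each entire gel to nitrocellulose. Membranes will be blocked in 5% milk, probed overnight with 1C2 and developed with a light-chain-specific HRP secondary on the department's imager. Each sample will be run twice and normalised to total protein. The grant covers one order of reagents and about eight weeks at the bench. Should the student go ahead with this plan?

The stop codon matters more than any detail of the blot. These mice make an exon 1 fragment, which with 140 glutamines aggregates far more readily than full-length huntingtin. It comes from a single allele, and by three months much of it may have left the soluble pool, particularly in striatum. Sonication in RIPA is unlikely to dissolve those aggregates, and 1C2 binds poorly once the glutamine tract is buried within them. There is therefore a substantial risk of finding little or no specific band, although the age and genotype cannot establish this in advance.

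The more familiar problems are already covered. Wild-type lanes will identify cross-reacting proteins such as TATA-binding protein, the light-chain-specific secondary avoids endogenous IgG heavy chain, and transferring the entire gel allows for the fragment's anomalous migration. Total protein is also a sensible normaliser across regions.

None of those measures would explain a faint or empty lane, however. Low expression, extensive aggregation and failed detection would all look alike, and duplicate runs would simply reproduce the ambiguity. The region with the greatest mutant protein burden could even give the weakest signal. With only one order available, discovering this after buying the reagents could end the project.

Would a successful positive control be enough to remove that ambiguity? It would not, because an antibody can detect an abundant, overexpressed protein and still miss the endogenous one. The choice needs to rest on performance in this kind of sample, which only experiments could have established, and the evidence so far is limited. On direct blots of truncated knock-in brain, 1C2 can show nothing even when soluble fragment is present. The antibody mEM48 tends to detect it in young mice, along with aggregates near the wells. The fragment's conformation might explain the difference, but that is unproven.

The student should replace 1C2 with mEM48 before ordering and keep the rest of the design. Since this does not hold in every laboratory and antibody stocks vary, the first week should go to a titration from 1:50 on mutant tissue, flanked by wild-type and expanded exon 1 control lysates. With a mutant-specific band confirmed, the student can compare regions, reading any weak band alongside the aggregate signal above it.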